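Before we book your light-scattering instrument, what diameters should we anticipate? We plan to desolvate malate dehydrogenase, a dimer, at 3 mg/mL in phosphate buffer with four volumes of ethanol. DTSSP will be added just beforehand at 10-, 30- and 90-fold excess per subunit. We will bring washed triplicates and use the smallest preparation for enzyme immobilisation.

Your series varies a bonding agent during the very period when size is decided. Temporary associations that get bonded cannot break up again, so more agent can mean more accumulation.

With ethanol packing your dimers together, we suspect that the 90-fold samples will be largest, and that even your best preparation may be needlessly big. We cannot predict actual diameters for this enzyme.

For a small tetramer, DTSSP during desolvation promotes growth with increasing dose, probably by linking clusters, and particles formed without it are smallest. Please bring a fourth set made that way. Pellet it at 15,000 × g for 15 minutes, sonicate into amine-free buffer, and then fix with 5 mM DTSSP for an hour at 4 °C before quenching and washing. If your enzyme follows the pattern and recovery is adequate, that will be the preparation to use.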